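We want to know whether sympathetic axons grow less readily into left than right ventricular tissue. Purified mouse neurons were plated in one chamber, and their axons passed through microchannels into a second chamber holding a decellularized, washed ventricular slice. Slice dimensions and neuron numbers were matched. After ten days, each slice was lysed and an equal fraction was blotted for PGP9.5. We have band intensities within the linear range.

Start from what enters the lysate. A band is the sum of protein from axons, A, and protein from other cells, B. In the reference group, the neuronal share is f = A/(A + B). If the two sources change by factors N and M, the ratio between groups is

R = (AN + BM)/(A + B) = fN + (1 − f)M.

In intact ventricle, the second term dominates because cardiomyocytes themselves make PGP9.5, also called UCHL1. Limited mouse evidence puts their share near three quarters even in health. For that material, one would have to measure fibers in co-stained sections.

These slices, however, were decellularized and washed. The myocytes and their soluble proteins were removed before any axons arrived, and the neuronal cell bodies stayed in the other chamber. Thus B is effectively zero, f is effectively one, and R = N.

Go ahead with ordinary densitometry. Subtract background, divide each intensity by the right ventricular mean, and compare across independent culture preparations. The ratio gives relative axonal PGP9.5 per slice, a reasonable index of ingrowth.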